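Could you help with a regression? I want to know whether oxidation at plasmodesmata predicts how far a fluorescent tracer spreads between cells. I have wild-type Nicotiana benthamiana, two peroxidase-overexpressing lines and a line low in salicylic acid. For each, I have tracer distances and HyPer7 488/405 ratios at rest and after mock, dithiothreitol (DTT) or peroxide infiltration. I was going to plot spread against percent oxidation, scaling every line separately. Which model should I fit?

Settle the horizontal axis before fitting anything. In lines like yours, DTT can oxidise HyPer7. Using that reading as zero shifts those lines towards lower apparent oxidation, which could create, hide or reverse your slope.

First, compare 10 mM DTT with mock at three minutes in every line, and discard it wherever the ratio does not fall. Evidence for this reversal is limited, so let your controls decide.

Next, express plasmodesmata-targeted ascorbate peroxidase without DTT, alongside an enzyme-free control. Take Rmin from whichever single treatment reliably lowers the ratio most. Take Rmax three minutes after 10 mM peroxide, without the added enzyme, and confirm saturation.

If any line lacks a valid floor, give all lines wild-type endpoints under matched imaging conditions and label the axis wild-type-referenced. If maxima differ, use ratios relative to wild-type mock instead.

With valid endpoints, calculate 100 × (R − Rmin)/(Rmax − Rmin) and regress spread on this index, accounting for line. Repeat with raw ratios, and distrust a relationship that appears only after scaling.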